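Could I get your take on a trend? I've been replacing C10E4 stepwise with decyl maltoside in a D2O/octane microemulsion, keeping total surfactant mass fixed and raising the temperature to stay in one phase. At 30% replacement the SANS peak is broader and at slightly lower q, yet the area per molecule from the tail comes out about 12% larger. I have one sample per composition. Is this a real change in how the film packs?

It may be, but I wouldn't claim it yet. A 12% shift from single samples is within what bookkeeping and tail analysis can produce, and the maltoside itself may inflate the area you get from the tail. I'd check these in order:

1. Check the molecule count. Decyl maltoside is about 483 g/mol against 335 for C10E4, so replacing 30% by mass leaves 9% fewer molecules. At unchanged packing, that means less interface and roughly 10% larger spacing, which could explain your lower q. An unchanged total area divided by that smaller count would give 10% more per molecule, so compare the raw area per volume first.

2. Refit the tail. Background errors can easily shift the Porod constant by 10%, so determine the background for each sample and use the same window and roughness treatment. Sugar headgroups also exchange hydrogens with D2O and may scatter as a separate hydrated layer, lowering the fitted roughness t and raising the area as you add maltoside. That mechanism is unproven, but be suspicious if t falls along the series. Look for a plateau in Iq^4 exp(q²t²), treating the area as apparent if there is one and withholding it otherwise. Normalising by the invariant removes absolute scale errors, but not this bias.

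3. Count only surfactant in the film. C10E4 dissolves appreciably in octane, at the percent level and increasingly on heating, whereas the maltoside barely does. Both substitution and temperature therefore change the correction, which matters most at low surfactant content.

4. Allow for temperature and position in the phase diagram. Heating dehydrates the ethoxylate headgroups, and being off centre in the one-phase region changes the structure. Compare each composition at its own balanced temperature.

The quickest test is to fit the peaks with Teubner-Strey and multiply the spacing by the Porod area per volume. Use the fitted spacing, because broadening alone moves the maximum to lower q. For bicontinuous samples at fixed oil and water fractions, that product should be roughly constant. A jump of around 12% points to an inflated tail area or a more wrinkled film, and the broader peak does suggest less order, though not necessarily looser packing.

Next time, make three independent samples each at 0 and 30%, holding total moles constant, plus one at 15%. Replicates would share any headgroup bias, so I'd believe the increase if it survives these corrections, exceeds the replicate scatter and also shows up as a correspondingly smaller spacing at equal moles in the film.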